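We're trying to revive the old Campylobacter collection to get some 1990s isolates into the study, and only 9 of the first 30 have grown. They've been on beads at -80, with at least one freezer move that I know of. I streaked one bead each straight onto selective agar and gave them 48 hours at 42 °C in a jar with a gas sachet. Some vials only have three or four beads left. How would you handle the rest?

I'd switch to non-selective blood agar at 37 °C and incubate for longer. Selective agents and 42 °C are both hard on freeze-injured cells, so many of your 21 failures may still be alive. Leave the nearly empty vials until the method works on better-stocked failures.

1. Keep vials on dry ice or in a frozen block while removing beads, since thawing costs you the ones left behind.
2. Use fresh, moist Columbia agar with 5% horse or sheep blood, warmed beforehand. Avoid overdrying it.
3. Get two chances from each bead. Roll it over a plate, then drop it into 2 to 5 ml of Brucella broth or antibiotic-free Bolton broth, with 5% lysed blood and FBP supplement (ferrous sulphate, metabisulphite and pyruvate) to limit oxidative damage.
4. Put both promptly into a microaerobic atmosphere, with broth caps loose. Check the jar seal and that the sachet is for Campylobacter and matches the jar volume. Include a known good strain in every jar. A gassed jar or cabinet with some hydrogen is better if available, especially for species other than C. jejuni and C. coli.
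5. Read plates at 48 to 72 hours and keep them for seven days, replacing the sachet after every opening. Subculture broths onto blood agar at two and five days, even if clear.
6. Confirm any growth, including thin films, by MALDI-TOF or PCR. If it is mixed, use mCCDA or let the cells pass through a 0.65 µm filter laid on blood agar.
7. Bank recoveries straight away from 24 to 48 hour growth, as heavy suspensions in broth with 15 to 20% glycerol, in two freezers.

For a last attempt, add warm broth directly to the original vial to catch cells on the walls. If failures cluster by box, suspect thawing during the move and ask whether duplicates went to a reference laboratory. Keep dead material too, as it may still yield DNA for typing or sequencing.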